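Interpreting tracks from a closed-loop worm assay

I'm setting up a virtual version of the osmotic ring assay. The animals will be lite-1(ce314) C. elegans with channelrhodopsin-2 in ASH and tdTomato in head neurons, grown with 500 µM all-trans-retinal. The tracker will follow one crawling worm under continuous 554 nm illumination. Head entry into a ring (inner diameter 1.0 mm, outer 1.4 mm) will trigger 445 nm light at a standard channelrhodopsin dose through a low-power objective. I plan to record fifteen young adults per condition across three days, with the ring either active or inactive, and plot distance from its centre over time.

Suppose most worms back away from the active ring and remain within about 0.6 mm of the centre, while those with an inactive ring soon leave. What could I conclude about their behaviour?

First we can draw the geometry. The ring runs from 0.5 to 0.7 mm from the centre, so turning back by about 0.6 mm is what we would expect if the head enters the band, triggers the light and reverses after a short delay. The inactive group shows that the worms would otherwise leave.

Could the blue light repel them by itself? Wild-type worms do avoid it, but that response depends mainly on LITE-1, and ce314 largely abolishes it. Any residual sensitivity or heating would have to produce prompt reversals on nearly every encounter to confine most animals. Brief exposures at an ordinary channelrhodopsin dose are unlikely to do that, whereas activating ASH readily does. Worms raised without retinal would be a useful confirmation, and we would expect them to cross the active ring.

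We should also consider whether continuous 554 nm light stimulates or desensitises ASH. Channelrhodopsin-2 absorbs very weakly there, and both groups receive the same illumination. The inactive group's normal departure and the active group's responses both argue against an important effect.

We can therefore conclude that position-triggered stimulation acts as an aversive virtual barrier, with channelrhodopsin activation of ASH evoking withdrawal and keeping the worms inside, much as an osmotic ring does. The distance traces should show repeated approaches to 0.5–0.6 mm followed by retreats aligned with light onset. Repeated reflex reversals are enough to explain this, so the tracks don't imply that the worms learn the ring's location.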